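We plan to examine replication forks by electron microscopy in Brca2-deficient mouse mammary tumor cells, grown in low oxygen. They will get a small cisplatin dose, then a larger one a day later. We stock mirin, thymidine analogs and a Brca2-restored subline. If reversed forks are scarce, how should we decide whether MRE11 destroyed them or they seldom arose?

The tempting move is to block destruction and treat whatever reappears as the amount destroyed. Such a subtraction, however, collects every process that the blocker alters and the measurement registers. Electrophysiologists meet this when they define a neuron's sodium leak as the current removed by gadolinium. In low calcium and magnesium, it probably removes an opposing current too, making the leak look too small.

Your error would run the other way. A first cisplatin dose can encourage forks to reprime past lesions, leaving gaps instead of reversing, and MRE11 works on that pathway as well. In BRCA1-null cells, mirin reduces detectable gaps and may divert forks into reversal. You would overestimate both formation and destruction. The evidence covers few lines, so for your mouse cells this is a suspicion. A fall in gapped forks under mirin would show that it does more than protect reversed arms.

Because rescue could occur under either explanation, ask the two questions separately. For degradation, give IdU for 20 minutes and CldU with cisplatin for 60, then measure IdU tracts on two-color fibers. Include the large dose alone, which should give mirin-sensitive shortening. For formation, count reversed forks without mirin in the restored subline, with and without the first dose, and score internal daughter-arm gaps in every sample. Intact tracts in deficient cells, extra gaps and reduced reversal in restored cells would indicate that reversed forks seldom arose.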